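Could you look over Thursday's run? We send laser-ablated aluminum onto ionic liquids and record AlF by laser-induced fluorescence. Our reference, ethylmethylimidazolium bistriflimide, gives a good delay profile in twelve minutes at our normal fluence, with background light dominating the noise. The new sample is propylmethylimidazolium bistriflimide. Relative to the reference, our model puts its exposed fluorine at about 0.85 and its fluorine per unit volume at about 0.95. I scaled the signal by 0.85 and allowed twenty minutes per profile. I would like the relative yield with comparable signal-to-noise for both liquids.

Your estimate is fine for this pair. Scaling by exposure can miss by tenfold or more when the anion changes, as it does from bistriflimide to triflate, probably because different reactions compete for the aluminum or remove AlF. Both of your liquids are bistriflimides, so your reference already supplies the measured response of the right anion. Go ahead as follows.

1. Keep r = 0.85 as the expected signal ratio. Bistriflimide yields tend to lie nearer the bulk fluorine ratio than the surface ratio, which matters for long alkyl chains. Your two estimates are so close that either gives much the same schedule.

2. Calculate the averaging time. With background dominating, multiply the reference time by 1/r², or about 1.4. Twelve minutes becomes about seventeen, so twenty is enough. If signal shot noise dominated, the factor would be 1/r and you would need about fourteen minutes.

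3. Use your normal fluence. The reference is already easy to measure there, and you have no reason to expect a weak producer.

4. Alternate the sample with the reference, holding the fluence and detection settings fixed. Yield depends on fluence, and repeated references will reveal any drift in the plume.

5. Subtract the background and integrate each profile over ablation–probe delay. Use the same window for both liquids, ending it before AlF scattered from the walls returns to the probe.

6. Normalize the integrals to the number of shots, then divide each sample value by the mean of the references on either side. Report the average ratio and the scatter among repeats.

Expect a yield close to the reference or a little below it. Only if it proves unexpectedly weak would you need to repeat with independently sourced liquid, checked by proton and fluorine NMR. There is no need to book a separate pilot or extra days.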